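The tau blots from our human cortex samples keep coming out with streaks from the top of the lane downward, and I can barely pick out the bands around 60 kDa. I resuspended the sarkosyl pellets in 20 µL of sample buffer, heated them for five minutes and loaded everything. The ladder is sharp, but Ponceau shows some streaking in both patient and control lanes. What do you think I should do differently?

You're most likely overloading the lanes with incompletely dissolved pellet, given that the controls also streak on Ponceau.

1. Resuspend in 60 to 100 µL of reducing sample buffer, sonicate in sealed tubes, heat for ten minutes at 95°C and spin briefly. Load 2, 5 and 10 µL. Sharper bands at lower loads point to overloading.
2. If every load streaks, suspect sarkosyl, salt or lipid carryover. Wash the pellets in TBS and repeat the ultracentrifugation.
3. If samples are stringy, digest the DNA with Benzonase before adding sample buffer.

Should material still stick in the wells, try 8 M urea with 2% SDS, without boiling. Expect some tau smearing to remain in patient lanes even when Ponceau looks clean, as that is characteristic of pathological tau.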